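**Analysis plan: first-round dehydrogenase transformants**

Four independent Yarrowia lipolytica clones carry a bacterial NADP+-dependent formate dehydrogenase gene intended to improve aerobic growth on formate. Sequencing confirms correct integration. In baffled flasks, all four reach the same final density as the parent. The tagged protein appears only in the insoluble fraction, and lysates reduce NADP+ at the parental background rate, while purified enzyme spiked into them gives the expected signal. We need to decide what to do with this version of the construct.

**Interpretation.** A working NADPH-generating enzyme can appear useless on formate if it also raises oxidative stress enough to erase the gain. That explanation requires the enzyme to be making NADPH. Here the protein is insoluble and has no detectable activity in an assay whose positive control works. Unchanged growth is therefore the expected result, and we will proceed with ordinary expression troubleshooting, without antioxidant treatment groups.

**Procedure.**

1. We will record this version as an expression failure. Its growth data will not be used to argue for or against NADPH limitation, since the supply was never increased.

2. We will review the design for likely causes of misfolding, including tag position, unintended targeting signals and excessive promoter strength.

3. We will build an untagged version, a version with a weaker promoter and a version encoding a different NADP+-dependent homolog. At least three independent, sequence-verified clones will be kept for each.

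4. We will grow these at the standard temperature and at a lower one, then compare soluble and pellet fractions at matched loading wherever the protein can be detected.

5. We will follow NADPH formation at 340 nm in cleared lysates, subtract the rate without formate and normalize to total protein. Every run will include parental and spiked lysates.

6. Versions with activity reproducibly above background will advance to formate flasks alongside the parent, with repeated passage and carbon-free controls to exclude growth on reserves. We will report the engineered-to-parent biomass ratio with a confidence interval calculated on the log scale.

**Decision.** The present construct will be retired in favor of a soluble, active replacement. Only if that replacement also fails to improve growth would a comparison of both strains with and without antioxidant become relevant. Laboratories differ on whether extra NADPH raises oxidative stress, so we would then need to measure it in our own clones.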